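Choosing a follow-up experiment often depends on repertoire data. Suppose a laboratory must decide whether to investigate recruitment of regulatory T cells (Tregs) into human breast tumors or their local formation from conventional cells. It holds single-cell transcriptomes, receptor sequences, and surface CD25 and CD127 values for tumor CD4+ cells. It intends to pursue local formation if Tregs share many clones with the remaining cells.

Give CD25+CD127+ cells their own category before counting shared clones. In breast tumors they can resemble activated Tregs and carry many of the same clones, so labeling them conventional can create apparent support for local formation.

Within each patient, compare their FOXP3, CCR8, LAYN and CTLA4 expression with that of CD25+CD127-low and CD25-negative cells, then calculate all three pairwise overlaps. Sharing confined to two Treg-like groups does not demonstrate a conventional origin. Clones spanning all three, beyond sorting error, make conversion worth testing, although they cannot establish its direction.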